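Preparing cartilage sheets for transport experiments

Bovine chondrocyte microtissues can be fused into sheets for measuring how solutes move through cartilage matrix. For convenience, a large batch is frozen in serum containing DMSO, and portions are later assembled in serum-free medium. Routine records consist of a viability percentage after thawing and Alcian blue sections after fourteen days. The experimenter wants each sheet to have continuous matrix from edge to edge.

Remove the DMSO while keeping protein high, and only then lower the protein in stages. Thaw at 37 °C and use warm solutions throughout. Wash 1 mL of thawed material in 10 mL of DMSO-free medium containing 90% serum. Transfer it to 50% serum for five minutes, then to 10% serum for another five. Finally, wash and resuspend it in serum-free chondrogenic medium, and fuse at 2% oxygen.

The shortcut of diluting directly into the final medium can kill the cells covering each microtissue. Fusion buries this dead layer inside the sheet, where it leaves a lasting network of seams low in glycosaminoglycan. A viability percentage gives little warning, since a 500 µm sphere stripped of its outer 10 µm of living cells still scores about 88%.

Falling oncotic pressure is the proposed explanation, although extra washes also alter DMSO removal. Support comes from limited in vitro work. For bovine material, verify surface survival by confocal live/dead imaging and compare stained interfaces with those of directly diluted and never-frozen controls.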